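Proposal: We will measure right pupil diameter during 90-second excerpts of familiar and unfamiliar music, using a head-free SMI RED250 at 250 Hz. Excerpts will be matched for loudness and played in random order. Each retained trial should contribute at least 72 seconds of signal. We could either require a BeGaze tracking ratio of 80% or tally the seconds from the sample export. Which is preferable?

Review: Readers will first ask whether louder music drives the dilation, but the loudness matching answers that. My concern is that the first option lets someone else's definition of loss enforce your minimum. An index that waives routine interruptions, however long they last, also waives any breakdown mistaken for one.

SMI's ratio waives blinks, for which there is apparently no duration ceiling. A listener whose right eye goes untracked for over 30 seconds can still score 98%. You would retain trials well short of 72 seconds, and raising the cutoff wouldn't secure the minimum.

Take the second option. Count right-eye samples with a positive diameter and no blink label, before smoothing, and require 18,000. Reject trials with a blink exceeding 5,000 ms as a starting rule. Then trim 100 ms from both sides of each blink and recount, reporting the median and minimum of both measured and usable seconds.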